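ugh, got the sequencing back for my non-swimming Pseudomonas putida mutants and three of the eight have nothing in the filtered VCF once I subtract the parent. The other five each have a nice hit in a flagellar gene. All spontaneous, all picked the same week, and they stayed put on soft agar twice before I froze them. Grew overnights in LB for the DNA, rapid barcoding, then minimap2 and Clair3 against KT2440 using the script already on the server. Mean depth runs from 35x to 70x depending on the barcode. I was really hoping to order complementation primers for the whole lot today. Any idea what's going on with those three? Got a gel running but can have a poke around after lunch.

My bet is that those three have an insertion sequence or a sizeable deletion in a flagellar gene. Both are common in spontaneous mutants, and Clair3 only calls substitutions and small indels. Even 35x is enough to find them in the reads you have.

After lunch, load the three BAMs and the parent into IGV with soft clips showing, and scan the flagellar and chemotaxis cluster, roughly PP_4330 to PP_4400, including fleQ. Check motAB too, which lies elsewhere. An insertion shows as a large insertion marker or many reads clipped at one spot, and a deletion as a hole in coverage. For a genome-wide check, run this on each BAM, including the parent's, and look for calls unique to a mutant:

sniffles --input mutant.bam --vcf mutant.sv.vcf

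The next likeliest cause is a small mutation that the script discarded, particularly a homopolymer frameshift, which can score poorly with nanopore. Look in the unfiltered VCFs for LowQual or heterozygous calls, and check that Clair3 used haploid mode and the right model for your basecaller. Look before parent subtraction as well, since a noisy parent call at the same position could cancel a real one. Sanger will settle any doubtful indel.

If both checks draw a blank, assemble the three and the parent with Flye and compare them in Mauve. Also put the frozen stocks and any leftover overnights on soft agar, in case you sequenced a revertant or a mixed-up culture.

Go ahead with primers for the five, but hold the order until you've looked in IGV, as you may well have all eight genes this afternoon. Add a flanking pair for each insertion or deletion so you can confirm it by product size. Insertions can be polar in these operons, so check what lies downstream before deciding how much to clone.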